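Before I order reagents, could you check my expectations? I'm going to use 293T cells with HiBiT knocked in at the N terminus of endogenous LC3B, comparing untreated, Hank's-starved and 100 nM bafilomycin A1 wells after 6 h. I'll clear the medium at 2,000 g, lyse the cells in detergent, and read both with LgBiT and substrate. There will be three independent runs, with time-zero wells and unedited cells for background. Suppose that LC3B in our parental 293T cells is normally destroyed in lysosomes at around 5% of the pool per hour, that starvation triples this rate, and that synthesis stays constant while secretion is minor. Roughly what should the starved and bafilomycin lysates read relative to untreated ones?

We can follow the tag from synthesis to the plate reader. ATG4 trims LC3B at its C terminus, so HiBiT stays attached through processing and lipidation. LC3B on the outer autophagosome membrane is recycled, while the inner portion is digested along with its unprotected peptide tag. Detergent releases both LC3B-I and LC3B-II, so we are counting the total surviving pool.

Could the tag hinder delivery to lysosomes? Halving both turnover rates would shift our ratios to about 0.76 and 1.15, which would matter. But we have added only eleven residues, away from the lipidation site and at endogenous expression, to an end that tolerates even GFP. A defect that large is unlikely.

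The other exit is the medium. Bafilomycin can promote LC3B release in small vesicles, which would remain in our 2,000 g supernatant. Erasing the lysate rise would take export of about 30% of the pool, far beyond the minor secretion we are assuming, and our medium reading checks this.

Now we set the untreated steady-state pool to 1, making synthesis 0.05 per hour. Starvation raises the loss constant to 0.15 per hour, so the pool falls towards one third, reaching 1/3 + (2/3) × exp(−0.9), or 0.60, at six hours. With degradation fully blocked, we instead add 6 × 0.05, giving 1.30.

After background subtraction, and for equal cell numbers, we should expect starved lysates at roughly 60% of untreated and bafilomycin lysates at roughly 130%, perhaps slightly less because the block takes time to develop.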